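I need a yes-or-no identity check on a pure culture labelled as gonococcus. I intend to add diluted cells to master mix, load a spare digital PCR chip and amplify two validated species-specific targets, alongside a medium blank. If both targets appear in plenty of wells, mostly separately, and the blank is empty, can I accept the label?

Contaminated reagents would be the usual concern, but an empty blank answers that.

Your cells do encounter the reagents before being partitioned, and anything fragile can spill its contents across compartments that way. Gonococci can lyse in PCR mix, turning double positives into scattered singles. Someone counting intact cells should therefore load cells, then mix, then oil.

That scattering only misleads when the answer depends on which targets share a well. Yours depends on whether the sequences are present at all. Lysis may well occur, but it neither creates gonococcal sequences nor removes them. Premix as you intended, and take that result as confirming the label.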